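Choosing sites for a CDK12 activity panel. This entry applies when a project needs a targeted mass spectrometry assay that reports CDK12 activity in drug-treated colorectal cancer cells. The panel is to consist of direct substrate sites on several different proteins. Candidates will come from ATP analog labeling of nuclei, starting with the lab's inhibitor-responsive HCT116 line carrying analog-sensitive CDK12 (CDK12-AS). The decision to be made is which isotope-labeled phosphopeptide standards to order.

1. Express additional Flag-tagged CDK12-AS in the knock-in line. This step matters most, because the panel can contain only sites that discovery finds. Although the knock-in is fine for inhibition, its nuclei yield few sites and miss the RNA polymerase II C-terminal domain. Supplementing the kinase reveals that substrate and makes the candidate pool about four times larger.

2. Confirm the increase on an immunoblot, then look for cyclin K by Flag purification and mass spectrometry. The added kinase needs its partner to function.

3. Isolate nuclei and incubate them for two hours at 30°C with 100 µM 6-PhEt-ATP-γ-S in hypotonic buffer containing 2 mM MgCl₂ and 0.5 mM MnCl₂. These are the conditions under which the gain is established.

4. Digest 1 mg of protein and purify the thiophosphorylated peptides for mass spectrometry. The tag separates newly labeled sites from existing phosphorylation.

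5. Require each site in two biological replicates. Exclude those seen in wild-type nuclei with analog or overexpressing nuclei with ordinary ATP, since they appear without the engineered kinase or without the analog.

6. Compare the survivors with phosphoproteomics of inhibitor-treated cells lacking the added construct. Much of the enlarged pool may be off-target, which neither cyclin binding nor background subtraction rules out. Include THZ531, an inhibitor of both CDK12 and CDK13, because CDK13 can maintain a site when CDK12 alone is blocked.

7. Budget for under half of the candidates to decline. The others are undecided as substrates and should stay off a panel meant to report inhibition.

8. Assay the shortlisted sites with purified CDK12 and cyclin K, because a decline in cells can be indirect or reflect CDK13.

9. Order standards for sites that pass both tests, and designate those that respond only to THZ531 as reporters of combined CDK12 and CDK13 inhibition.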